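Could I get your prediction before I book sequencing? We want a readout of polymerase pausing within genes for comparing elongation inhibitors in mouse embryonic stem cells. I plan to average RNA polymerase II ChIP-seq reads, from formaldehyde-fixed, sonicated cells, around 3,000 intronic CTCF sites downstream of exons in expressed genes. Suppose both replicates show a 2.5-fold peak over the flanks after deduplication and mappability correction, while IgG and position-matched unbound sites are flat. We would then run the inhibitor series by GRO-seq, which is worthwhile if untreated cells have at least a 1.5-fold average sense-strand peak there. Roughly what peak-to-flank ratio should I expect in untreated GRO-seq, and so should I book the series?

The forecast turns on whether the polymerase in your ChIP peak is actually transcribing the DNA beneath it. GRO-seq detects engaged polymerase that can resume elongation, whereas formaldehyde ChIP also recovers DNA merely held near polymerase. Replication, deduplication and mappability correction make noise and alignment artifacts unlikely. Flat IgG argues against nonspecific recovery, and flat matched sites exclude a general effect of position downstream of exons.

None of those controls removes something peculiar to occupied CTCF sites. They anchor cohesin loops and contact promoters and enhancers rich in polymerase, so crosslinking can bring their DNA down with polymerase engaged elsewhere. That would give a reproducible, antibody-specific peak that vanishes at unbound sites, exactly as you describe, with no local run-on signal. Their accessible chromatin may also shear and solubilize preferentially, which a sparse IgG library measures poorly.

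Both the pausing and looping readings assume that the antibody recovered more of this DNA than its share of the starting material. Preferential shearing needs no such enrichment, so it should be settled first. Would the same peak appear with no immunoprecipitation at all? You have no input profile to say. If input also rose 2.5-fold, polymerase signal per available fragment would be flat, leaving nothing for either mechanism to explain.

Principles alone do not tell you whether the bias gets that large. The little that has been measured at these sites suggests it can: their input commonly rises about two- to threefold, and average nascent transcription tends to show no accompanying peak. That leaves room for pauses at a few loci, but would not give you a usable readout averaged over 3,000.

Expect an untreated sense-strand peak-to-flank ratio of roughly one, and do not book the series. The main risk is that input bias accounts for your whole ChIP peak. Sequence matched input, and test whether ChIP reads per input read are any higher at CTCF sites than at your unbound controls.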